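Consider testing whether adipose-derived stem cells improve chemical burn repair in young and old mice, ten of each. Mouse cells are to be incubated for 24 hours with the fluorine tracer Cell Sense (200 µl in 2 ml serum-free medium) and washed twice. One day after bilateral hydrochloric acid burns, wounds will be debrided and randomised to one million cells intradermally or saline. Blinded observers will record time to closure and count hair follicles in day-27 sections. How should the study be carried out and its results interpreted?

Bilateral burns let each mouse serve as its own control, so randomise one wound to cells and the other to an equal volume of saline. Match acid exposure, debridement, injection pattern and dressings, and use the same cell preparations for both ages. Define closure beforehand as complete re-epithelialisation, and count follicles per millimetre at matched positions in each wound.

Could the tracer account for a difference in healing? It would have to act on the wound itself or substantially impair the cells. Its perfluorocarbon is chemically inert, two washes remove most free emulsion, and these cells generally tolerate a day without serum. Labelling is therefore unlikely to change the comparison, and the usual viability count before injection is enough.

Analyse the treated-minus-control difference for each mouse, averaging sections within each wound so that there are ten pairs per age group. Pairing removes much of the variation between animals, including any generally slower healing in old mice. To ask whether age alters the benefit, compare those paired differences between ages. Report confidence intervals, since this comparison will be less precise than the overall treatment effect.

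The study can go ahead as designed. Earlier closure on the treated side would show that the cells accelerate repair, and more follicles at day 27 would indicate better preservation or restoration of skin appendages. If both appear in each age group, the treatment improves burn repair in young and old mice.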